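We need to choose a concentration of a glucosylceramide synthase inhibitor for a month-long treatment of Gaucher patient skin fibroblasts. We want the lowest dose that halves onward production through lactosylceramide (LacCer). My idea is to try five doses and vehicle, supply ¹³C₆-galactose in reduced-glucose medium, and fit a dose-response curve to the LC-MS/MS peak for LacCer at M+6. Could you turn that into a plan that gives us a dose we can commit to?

In human skin fibroblasts fed this tracer, labeled LacCer and GM3 mostly bear two labeled hexoses and appear at M+12, even in 25 mM glucose. Your curve would be built on less than a third of the labeled LacCer, and on none of the material that has moved on to GM3 or Gb3. Fixing what you count is the main job.

1. Put 100,000 cells in each well of 12-well plates, allowing replicates for every dose and collection time. If you also want to know how treated cells compare with normal ones, include several healthy lines, because their rates differ.

2. On the next day, apply inhibitor or vehicle in fresh regular DMEM with 25 mM glucose and 2.5 mM ¹³C₆-galactose. Leave out the glucose reduction. It may lose you a good deal of labeling, though the extent is not established.

3. Stop wells at 9, 24 and 32 hours, always taking vehicle and treated wells together. Measure protein, and extract an aliquot containing 30–50 µg.

4. Build the transition list by adding 6.02 per labeled hexose to each singly charged precursor. LacCer and GM3 each need the unlabeled ion, +6.02 and +12.04. Gb3 needs those three and +18.06.

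5. Convert the peaks to amounts with your usual standards for each lipid class. Then calculate total labeled product as LacCer (M+6 plus M+12), plus GM3 (M+6 plus M+12), plus Gb3 (M+6 plus M+12 plus M+18), all per milligram of protein. The cells use up LacCer to make the other two, so LacCer alone understates what has passed through that step.

6. Divide each treated total by the vehicle total from the same harvest. Fit those ratios against inhibitor concentration, using a harvest at which the vehicle total is still climbing.

Take the lowest concentration that brings this ratio to 0.5 or below into your month-long treatment.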